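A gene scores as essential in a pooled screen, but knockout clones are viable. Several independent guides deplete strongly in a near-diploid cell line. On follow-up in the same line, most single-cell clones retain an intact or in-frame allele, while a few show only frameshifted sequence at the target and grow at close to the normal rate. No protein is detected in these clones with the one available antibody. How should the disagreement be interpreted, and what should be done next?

The screen is probably right. Several guides agree, and the excess of intact or in-frame alleles is itself evidence of selection against loss. The few frameshifted clones are selected survivors and should not yet be treated as nulls. There are three main explanations, likeliest first:

- They retain some function. Exon skipping or downstream translation initiation can produce a protein that lacks the antibody's epitope or falls below its detection limit. Check the epitope position, sequence RT-PCR products spanning the transcript, and use targeted mass spectrometry if needed.
- They are true nulls that have compensated, for example by upregulating a paralog. RNA-seq and copy number profiling can suggest candidates to test by knockdown. Editing can also cause extensive loss of heterozygosity at normal copy number, so use a SNP array for the profiling and compare allele fractions with the parent and a few in-frame clones. If all the nulls carry such a change, it may or may not be why they survive, but you have shown viability only in that altered background.
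- Loss reduces fitness without killing. A 20% lower growth rate gives about eightfold depletion over 15 population doublings, yet is easy to miss in routine culture. A two to three week competition against labelled control cells in the screen medium will reveal it.

The most informative next experiment is to target the gene again in the surviving clones. Use two or three guides against a conserved domain in other exons, with parental cells alongside, plus a safe-locus guide and a known essential guide as controls. Follow the guide-positive fraction from about day 3 to day 21. If it still drops in the clones, they depend on residual gene product. If it drops only in the parent, the clones no longer need the gene, and the competition assay helps separate compensation from a persistent mild defect.

In parallel, confirm that a guide-resistant cDNA prevents depletion in the parent. If it fails despite good expression, check the isoform and look for local amplification or an overlapping gene.

For functional work, use a degron or inducible CRISPRi so that the effects can be seen before cells adapt. If a definitive null is needed, delete the whole coding region while supplying an inducible cDNA, then switch that off in several independent clones that retain the parent's heterozygosity.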